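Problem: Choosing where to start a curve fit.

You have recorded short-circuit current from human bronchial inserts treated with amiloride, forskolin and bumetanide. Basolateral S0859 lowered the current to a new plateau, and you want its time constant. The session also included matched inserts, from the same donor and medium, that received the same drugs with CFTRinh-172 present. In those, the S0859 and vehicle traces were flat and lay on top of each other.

Most people would first fit a single exponential from the addition, allowing for mixing, and here that is correct.

That approach goes wrong when S0859 triggers a brief upward current that overlaps the decline, as it can in human bronchial cultures. This current persists under CFTR block and is sensitive to CaCCinh-A01, which tentatively points to calcium-activated chloride channels. When present, it must be left out of the window, suppressed with a blocker dose shown to remove it and spare CFTR, or subtracted. Subtraction requires a CFTR-blocked trace that returns to baseline, since S0859 lowers current without CFTR in some preparations.

Your CFTR-blocked inserts responded to S0859 just as they did to vehicle, so there is nothing to correct.

Once the bath has mixed, fit I(t) = I∞ + A·exp(−t/τ), with I∞ as the ending plateau and A as the size of the decay. Inspect the residuals and check that a later start gives a similar answer. Report τ as apparent, because it includes the time the drug takes to reach its target.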